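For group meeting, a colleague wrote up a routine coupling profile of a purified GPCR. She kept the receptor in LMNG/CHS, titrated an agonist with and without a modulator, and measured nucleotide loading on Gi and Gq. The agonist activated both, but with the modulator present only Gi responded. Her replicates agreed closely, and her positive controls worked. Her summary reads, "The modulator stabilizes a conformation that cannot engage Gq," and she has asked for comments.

The observation looks sound, but the summary goes beyond it. Every well contained receptor in detergent, which can itself eliminate one coupling under one ligand condition. This can occur in LMNG/CHS with the remaining responses intact. Her replicates and controls shared that environment and therefore cannot distinguish it from an effect of the modulator alone.

I would ask chiefly for a repeat in lipid, ideally from the same purification. She can use 12% bicelles made from DMPC and CHAPSO at 2.8:1 and give each G protein four treatments: buffer, agonist, modulator and both ligands. Dunnett's test should compare each treatment with buffer in bicelles. A restored Gq response would show that the exclusion depends on the environment. A persistent loss, confirmed in cells given both ligands together, would support selectivity. Too little is known about the generality of this effect to predict her result.

For now, I suggest writing, "In LMNG/CHS, Gq activation was undetectable with both ligands present. This may reflect the absence of a bilayer and remains to be tested in lipid."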